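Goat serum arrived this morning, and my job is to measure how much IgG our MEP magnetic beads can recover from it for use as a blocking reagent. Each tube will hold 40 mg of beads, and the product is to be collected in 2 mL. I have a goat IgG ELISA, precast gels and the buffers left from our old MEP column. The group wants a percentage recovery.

That works out to 20 mg/mL, dense enough that the column's 50 mM acetate could leave over four fifths of the IgG behind. I would then blame the beads for a buffer problem. Making that weak buffer more acidic is unlikely to rescue it, whereas tenfold stronger acetate at pH 4 may free about three quarters, along with more albumin.

After binding and washing in 50 mM Tris-HCl, pH 8, I will mix the beads for ten minutes in 0.08 M sodium acetate plus 0.42 M acetic acid, adjusted to pH 4.

My expectations rest on rabbit antibody and one adsorbent, and experience elsewhere is mixed. I will therefore give matching tubes 0.05, 0.1, 0.25 and 1 M acetate, holding pH and bead concentration fixed. For each, release is the ELISA amount in the eluate divided by what was bound, meaning feed less unbound and washes. Overall recovery is eluate over feed. The gels will show the albumin penalty, and I will adopt the lowest strength that recovers enough.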